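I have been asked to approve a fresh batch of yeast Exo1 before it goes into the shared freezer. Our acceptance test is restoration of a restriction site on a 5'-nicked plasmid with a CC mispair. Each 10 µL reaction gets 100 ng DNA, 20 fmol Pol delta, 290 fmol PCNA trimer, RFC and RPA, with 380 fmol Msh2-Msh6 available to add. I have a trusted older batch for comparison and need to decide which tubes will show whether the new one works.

My first thought was to ask whether Exo1 lifts the signal above the polymerase mix alone. That could fail a good batch, because this much Pol delta restores the site by displacing the nicked strand, and that background does not carry over into the complete reaction.

Msh2-Msh6 shuts displacement down through its interaction with PCNA, even without binding the mispair. My molar ratio of Msh2-Msh6 to PCNA trimer is 380/290, or about 1.3, so suppression should be nearly total. The tube with Msh2-Msh6 and no nuclease is therefore my reference, and I can leave Pol delta as it is.

For each batch I will run the mix alone, with Msh2-Msh6, with about 1 fmol Exo1, and with both. The first should give product with one slow, flap-bearing fragment. The second should be almost empty. With both additions, active Exo1 should bring back two normally sized fragments. I will record those separately from total cut DNA.

One extra reference tube gets PCNA in excess of Msh2-Msh6. Returning product will show that the blank reflects suppression.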